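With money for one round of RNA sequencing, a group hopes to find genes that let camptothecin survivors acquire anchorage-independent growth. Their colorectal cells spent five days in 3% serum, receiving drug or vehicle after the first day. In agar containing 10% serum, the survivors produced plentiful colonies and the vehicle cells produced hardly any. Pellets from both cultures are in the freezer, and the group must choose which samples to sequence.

**Most people would sequence the two pellets and rank the differences. What could go wrong?** That assumes the survivors acquired something. Days of low serum can leave normally competent cells almost unable to form colonies, despite full serum in the agar. The top genes might therefore reflect suppression in the controls, which the drug prevented or reversed.

**What should come before sequencing?** Grow vehicle and drug arms in both 3% and 10% serum from seeding, on one schedule. Harvest identically, save RNA pellets, and plate equal viable numbers in triplicate in full-serum agar. After 10 to 20 days, calculate colonies per viable cell plated and take treated minus vehicle within each serum level. The suppression is known from only one line, so compare the two vehicle arms to see whether it applies.

**How does the outcome guide sample choice?** If the drug raises efficiency at both levels, sequence all four arms and seek shared drug responses. If survivors exceed only the suppressed control, include full-serum parental cells and reframe the search around preserved or restored growth. If preculture serum makes no difference, the original pair suffices.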